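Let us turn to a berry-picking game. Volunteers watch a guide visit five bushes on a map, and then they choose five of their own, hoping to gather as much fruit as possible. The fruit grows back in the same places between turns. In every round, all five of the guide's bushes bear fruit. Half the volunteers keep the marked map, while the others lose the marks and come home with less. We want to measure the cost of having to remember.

You would need to classify individual strategies first if the guide sometimes failed. Removing the marks can push a few adults into repeating everything, bare bushes included, and an average disguises that as forgetting. But our guide always finds fruit. Anyone who follows her exactly gets the maximum harvest, so wholesale copying cannot account for the shortfall. Go ahead with the usual analysis. Work out how many of her bushes each volunteer omits per round, compare the group means, and report the difference with a confidence interval as your estimate of the memory cost.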